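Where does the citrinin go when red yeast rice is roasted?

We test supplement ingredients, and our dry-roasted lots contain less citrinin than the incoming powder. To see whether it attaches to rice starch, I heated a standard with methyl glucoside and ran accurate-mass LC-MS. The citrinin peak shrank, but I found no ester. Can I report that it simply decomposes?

Not yet. Methyl glucoside can destroy citrinin without leaving detectable conjugates, even under conditions where starch binds it. Heat your standard dry with actual starch (140 °C, one hour), add water, and digest with heat-stable α-amylase (95 °C, 30 minutes) before LC-MS. Include each ingredient heated separately.

Change your target masses too, because the intact ester barely shows. Calculate citrinin plus sugar minus both H₂O and CO₂, giving positive ions at m/z 369.154 for glucose and 531.207 for the disaccharide. Evidence is limited to spiked materials, so check digests of your roasted powder as well.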